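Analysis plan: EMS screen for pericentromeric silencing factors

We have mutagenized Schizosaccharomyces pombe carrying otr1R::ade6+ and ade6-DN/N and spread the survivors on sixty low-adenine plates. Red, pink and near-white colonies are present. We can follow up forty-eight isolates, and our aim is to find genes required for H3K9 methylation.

We will prioritize pink colonies matching a clr4∆ control with the same reporter and allele, grown alongside the parent under screening conditions. Complete heterochromatin loss looks nearly white with ade6-m210 but distinctly pink with ade6-DN/N, so ranking by whiteness could exclude our targets. Near-whites will be set aside because they can reflect chaperone defects, transcription defects or silencing of a pigment gene. Because findings vary between laboratories, we will verify the control's shade before picking. Hits will require background H3K9me2 at both dg and tlh.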